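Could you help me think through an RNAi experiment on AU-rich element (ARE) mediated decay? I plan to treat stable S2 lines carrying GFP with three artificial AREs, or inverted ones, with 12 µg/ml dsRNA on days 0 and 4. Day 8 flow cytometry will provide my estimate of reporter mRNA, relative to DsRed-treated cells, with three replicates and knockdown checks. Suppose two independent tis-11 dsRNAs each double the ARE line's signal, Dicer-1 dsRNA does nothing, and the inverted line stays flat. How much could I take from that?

Two independent tis-11 dsRNAs make an off-target effect unlikely, and the flat inverted line argues against general changes in transcription, cell size or GFP stability. That ties the response to both Tis-11 and the ARE.

Fluorescence does also depend on translation. Your inverted line controls for global changes in translation, though not for ARE-specific ones. To overturn the mRNA interpretation, however, nearly the whole doubling would have to be translational. Tis-11 belongs to a family that promotes deadenylation and decay, so a real rise in mRNA is much more likely, perhaps with some translational contribution. For translation to hide a Dicer-1 effect, it would have to fall just enough to offset an mRNA increase, and only in the ARE line. That is especially unlikely because losing microRNAs should relieve translational repression.

The Dicer-1 result is more limited by residual activity, since microRNAs already loaded into Argonaute can persist. Eight days of treatment and cell division should dilute them considerably, but it would help to include a mature microRNA or a known target among your knockdown checks.

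You could reasonably conclude that Tis-11 represses this reporter through its AREs, most likely by lowering its mRNA, and that repression shows no detectable dependence on Dicer-1 at the depletion achieved. Report the twofold figure as reporter expression, bearing in mind that incomplete knockdown may understate Tis-11's contribution. An exact mRNA change would need RT-qPCR or a northern blot, and a decay rate would need a time course.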